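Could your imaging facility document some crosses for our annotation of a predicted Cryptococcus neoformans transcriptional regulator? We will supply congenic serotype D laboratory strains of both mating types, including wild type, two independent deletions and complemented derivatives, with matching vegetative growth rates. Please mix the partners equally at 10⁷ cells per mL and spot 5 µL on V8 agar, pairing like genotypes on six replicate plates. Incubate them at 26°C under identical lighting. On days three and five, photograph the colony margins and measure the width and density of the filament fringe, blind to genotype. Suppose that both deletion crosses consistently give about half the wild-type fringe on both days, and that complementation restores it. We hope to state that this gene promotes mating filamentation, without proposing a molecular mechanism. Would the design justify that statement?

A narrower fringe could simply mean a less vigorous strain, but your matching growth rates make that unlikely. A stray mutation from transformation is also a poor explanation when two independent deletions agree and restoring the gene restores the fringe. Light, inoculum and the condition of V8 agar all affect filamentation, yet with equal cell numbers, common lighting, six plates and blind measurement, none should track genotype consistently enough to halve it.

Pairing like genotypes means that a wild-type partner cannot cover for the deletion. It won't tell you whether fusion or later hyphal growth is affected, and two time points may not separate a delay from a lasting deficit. Both time points also fall long after filamentation begins, so they would not reveal a head start. I would have no reason to suspect one from your description, but a small amount of experimental evidence points to this trap. Losing a repressor can bring filaments out by about eight hours and still leave a thinner fringe days later. Not every lab sees this, and the explanation is unsettled, so we should check it in your strains. If it applied, both deletions would agree and complementation would work, yet your annotation would be backwards.

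I would not make the statement from the margins alone. Alongside your spots, we would spread diluted mixtures at equal cell counts on thin films of V8 agar and examine them at roughly 8 to 9, 18 and 44 hours. We would count filaments per cell or microcolony in the sparse interior, since the edges can lose an early difference.

If the deletions start sooner and make more filaments there, the gene is behaving as a repressor. If they start later and make fewer, you will have good grounds to write that it promotes mating filamentation.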